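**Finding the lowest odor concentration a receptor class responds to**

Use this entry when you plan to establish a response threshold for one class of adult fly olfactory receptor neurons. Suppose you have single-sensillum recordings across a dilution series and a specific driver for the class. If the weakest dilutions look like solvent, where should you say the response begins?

Each recording samples one of dozens of similarly tuned neurons converging on a glomerulus. Imaging their terminals can detect responses that even averaged recordings miss, probably through pooling. The evidence is narrow (Drosophila ab4a, one E2-hexenal dilution, unmatched genotypes), so check your class with both methods in one genotype.

1. Report electrode nulls as "not detected", with confidence intervals, because they only bound the response.
2. Express GCaMP6f in the receptor neurons and image both glomeruli by two-photon microscopy at 925 nm and 11 Hz, to capture many terminals together.
3. Work from low to high concentration, interleaving solvent. Give three 500 ms pulses per stimulus, 45 s apart, to allow recovery.
4. Average ΔF/F over all pixels of both glomeruli and all three pulses to reduce noise.
5. Require a signal that exceeds solvent and grows with concentration. Seek postsynaptic confirmation where possible.
6. Keep spike dose-response curves for any treatment comparison, because terminal calcium does not always follow firing.

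Report the lowest confirmed concentration, and name the method that detected it.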